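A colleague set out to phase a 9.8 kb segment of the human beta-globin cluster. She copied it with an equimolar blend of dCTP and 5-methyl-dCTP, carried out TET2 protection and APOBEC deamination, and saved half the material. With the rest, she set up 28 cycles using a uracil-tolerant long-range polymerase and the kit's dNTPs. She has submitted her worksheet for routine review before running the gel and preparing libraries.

The worksheet needs one substantial correction: 5-methyl-dCTP appears only in the copying reaction, and it should also appear in the PCR. Uracil tolerance is necessary, but even a suitable enzyme may make almost no full-length product from converted DNA of this size with kit nucleotides. A blank gel would therefore not prove that her template was lost.

She should split the reserve between two reactions. One repeats her recipe. In the other, she should use dCTP and 5-methyl-dCTP at 100 µM each, holding the other three dNTPs at 200 µM each, after confirming that her enzyme incorporates the analogue. This substitution can turn a failed amplification into a productive one. It cannot scramble the marks, as both cytosines pair with guanine.

The paired tubes matter because the rescue has little documentation and no established optimum ratio. She should withdraw samples between 15 and 30 cycles and take forward the first with ample 9.8 kb product. A faint band calls for titrating the methylated share before changing the extension temperature.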